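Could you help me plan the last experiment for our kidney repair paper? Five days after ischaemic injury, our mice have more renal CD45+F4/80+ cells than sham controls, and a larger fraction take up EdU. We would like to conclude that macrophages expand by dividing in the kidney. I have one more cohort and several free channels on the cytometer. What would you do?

Use those channels to identify the EdU+ cells. Monocyte-derived dendritic cells also express F4/80, and a small, rapidly cycling population can dominate the signal. Exclude eosinophils and monocytes, gate CD64+MerTK+ macrophages first, and then find CD11c+MHCII+ dendritic cells among what remains. Compare counts and two-hour EdU labelling for each against shams. Conclude that macrophages proliferate only if their own labelling rises. My concern comes from transcripts in cold brown fat and may not carry over to kidney, where macrophages could well be dividing.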